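Washing yeast membranes with Triton X-100 makes disulfide-linked aggregates of a misfolded, membrane-anchored protein harder to dissolve. Aggregates from unwashed membranes dissolve almost completely in reducing isoelectric focusing (IEF) buffer. After washes in 1% Triton, including one with high salt, they resist the same buffer. Cleaning the pellet as you would bacterial inclusion bodies can therefore leave your target in the discarded material and make it seem inherently insoluble.

Practical experience points to Triton as the trigger, since washes with it enlarge the aggregates and washes without it do not. One untested explanation is that anchors pulled from the membrane stick together. Another is that stripping away lipids and neighbouring proteins lets the misfolded bodies pack together. The remedy is the same either way.

Skip the washes and dissolve the membranes directly in IEF buffer containing 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. The DTT is essential. Skipping washes leaves more host protein, and dissolving does not guarantee focusing. If you must wash, use detergent-free 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Dissolve pellets that already resist in 4% SDS or 6 M guanidine hydrochloride, with reductant. Neither suits direct focusing, so restart from fresh membranes for that.

The effect is established for certain overexpressed single-pass proteins in Saccharomyces cerevisiae. Ordinary yeast proteins still dissolve in urea buffer after these washes. Do not assume that receptors, multi-pass proteins, anchorless aggregates, other hosts, other detergents or lower Triton concentrations are exempt.

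Before using detergent washes in those cases, split one preparation three ways: unwashed, washed as planned, and washed identically without detergent. Extract each in reducing IEF buffer and spin (16,000 × g, 45 minutes, 20°C). Immunoblot equal proportions of input, washes, extract and pellet in reducing SDS buffer. If detergent shifts target into the pellet or washes, omit it. If every extract contains most of the starting target, keep the wash. If none does, the comparison is inconclusive, so try SDS or guanidine with reductant.

Triton washing remains appropriate for bacterial inclusion bodies destined for guanidine with reductant, and for enriching aggregates for reducing SDS-PAGE. Mild detergent also suits extracting folded membrane proteins for activity assays. But when membrane-anchored aggregates must dissolve in IEF buffer, leave out the Triton wash and go straight to the complete reducing buffer.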